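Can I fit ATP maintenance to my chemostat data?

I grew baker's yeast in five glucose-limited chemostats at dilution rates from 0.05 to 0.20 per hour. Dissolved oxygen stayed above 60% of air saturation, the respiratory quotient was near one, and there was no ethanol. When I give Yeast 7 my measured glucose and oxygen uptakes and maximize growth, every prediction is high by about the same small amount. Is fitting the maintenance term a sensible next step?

A steady offset like yours arises when cells spend a roughly fixed amount of ATP per hour on upkeep and the model charges too little for it. The spare energy becomes a little extra predicted biomass at every dilution rate.

Fitting would be premature if your series ran into oxygen limitation and the excess appeared only at high glucose-to-oxygen uptake ratios. There, Yeast 7 inflates growth through a loop involving an unsupported mitochondrial aspartate transport reaction, r_1117. You would set its bounds to (0, 0) and trace any remaining loops in a flux-minimized solution first.

Your cultures, however, all respire with oxygen to spare, and glucose alone limits them, so go ahead with the fit. Keep both uptakes at their measured values, step the required flux through an ATP hydrolysis reaction across a plausible range, and maximize growth at each step. Choose the single value that minimizes the summed squared differences between predicted growth and dilution rate. Then check that the slope is near one and the residuals scatter around zero.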